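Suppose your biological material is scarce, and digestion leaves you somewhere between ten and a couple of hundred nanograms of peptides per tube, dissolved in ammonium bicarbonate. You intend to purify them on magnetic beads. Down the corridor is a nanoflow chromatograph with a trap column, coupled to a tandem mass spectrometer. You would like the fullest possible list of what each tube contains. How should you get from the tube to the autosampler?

Before the beads go in, add something you were taught to keep out: polyethylene glycol, or PEG. Plain bead clean-up, called SP2, loses peptides, probably by adsorption. With 0.01–0.1% PEG, you can end up with more identifications than if you had never processed the sample, and hydrophobic peptides gain most.

Why not SDS? Because the less peptide you have, the less SDS you get away with. Even 5% is manageable at 250 ng. Use 1% at 10 ng, and you should expect roughly three quarters of your identifications to vanish.

So make a 2% stock in water from equal parts of PEG 200, 400, 600, 3000, 4000 and 8000. Pipette 0.75 µL into 14.25 µL of digest, and you have 0.1%. Add 6 µL of washed carboxylate beads at 50 µg/µL, hydrophilic and hydrophobic mixed one to one. Bring the mixture to 95% acetonitrile by adding 399 µL. Pipette to mix, wait five minutes, give it two minutes on the magnet and discard the liquid.

Next, wash twice by resuspending in 500 µL acetonitrile. Elute twice with 54 µL of 2% acetonitrile, pool the eluates and spin at 20,000 × g for ten minutes. Concentrate and acidify the supernatant, including 0.001% PEG 20,000 in the injection vial.

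Don't assume that more is better. Going to 1% PEG can reduce the benefit, and some PEG always survives. The evidence is also narrow, and neither trap-free operation nor long-term instrument effects are settled. Pilot any acidic digest or single PEG size first.

To choose your dose, run 0, 0.01 and 0.1% in triplicate beside unprocessed clean digest. Plot peak widths and log2 intensity ratios against retention time. Broad or shifted peaks suggest leftover SDS, and a late dip suggests missing hydrophobic peptides. Take the smallest dose that delivers the whole gain.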